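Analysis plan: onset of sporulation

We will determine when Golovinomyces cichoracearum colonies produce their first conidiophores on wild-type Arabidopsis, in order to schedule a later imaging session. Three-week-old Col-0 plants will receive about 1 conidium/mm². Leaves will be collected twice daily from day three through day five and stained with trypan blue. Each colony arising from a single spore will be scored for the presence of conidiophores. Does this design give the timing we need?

Sparse, early scoring can mislead when it is used to call a mutant with late lesions susceptible. Arabidopsis edr2-6, for example, resembles wild type under those conditions but has around a fifth as many conidiophores per leaf area seven days after a heavy dose. This study uses only wild type and classifies no mutant. It concerns early development of individual colonies, for which sparse inoculation is appropriate. A heavy dose would merge the colonies, and a day-seven harvest would miss the onset.

We will confirm the spore density on agar-coated coverslips set among the pots. At each harvest, we will identify colonies that trace to one spore and touch no neighbor, and record whether each bears a conidiophore. The number with conidiophores, divided by the number examined, will be calculated for each leaf and plotted against time since inoculation. Colonies without conidiophores will stay in the denominator.

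Onset will be reported as the interval between the last harvest without conidiophores and the first with them. The study will go ahead at the planned low density and sampling times.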